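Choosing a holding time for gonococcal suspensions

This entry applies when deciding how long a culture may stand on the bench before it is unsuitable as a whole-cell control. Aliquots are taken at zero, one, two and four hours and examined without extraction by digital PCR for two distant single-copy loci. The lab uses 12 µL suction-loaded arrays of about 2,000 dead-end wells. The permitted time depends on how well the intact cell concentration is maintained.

The decision requires separating damage on the bench from damage in the assay. PCR reagents can themselves lyse gonococci, so a premixed reaction can make sound cells read as free DNA. Adding cells last and rushing only limits the duration. Nor can the error be assumed to cancel against time zero, because older cells may differ in fragility. Steps 3 and 4 matter most.

1. Prepare 8 µL of cell-free mix per array, containing 5 µL of 2x master mix with primers and probes. It will be near 1x after meeting the sample.
2. Dilute each aliquot in fresh Graver-Wade medium to roughly 100 CFU per µL. This medium supports the cells and permits PCR.
3. Load 2.5 µL of suspension by itself. This confines the cells in their present condition and leaves room for reagents.
4. Load the mix, and seal at once with oil. Any cell lysed by the reagents now leaves both loci in its own well.
5. Heat for 10 minutes at 95°C to open the remaining cells, then cycle.
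6. Calculate cells per well as ln[q0/(qA × qB)], where qA and qB are the fractions negative for each locus and q0 is the fraction negative for both. This removes chance coincidences. Multiply by the well count and dilution factor, and divide by the suspension volume in those wells.
7. Run supernatant from each aliquot (1,000 × g, 15 minutes). Expect few double positives and a similar number of singles to the suspension. Surplus singles in the suspension point to lysis during handling, while doubles in the supernatant may be long fragments mimicking cells.
8. Divide each concentration by the starting value. Accept the longest time through which replicates stay within a tolerance chosen beforehand.

Before first use, confirm that the second addition causes no washout, and check a fresh dilution series against plate counts. The numerical advantage over very rapid premixing has not been established, so measure it with a parallel premixed array.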